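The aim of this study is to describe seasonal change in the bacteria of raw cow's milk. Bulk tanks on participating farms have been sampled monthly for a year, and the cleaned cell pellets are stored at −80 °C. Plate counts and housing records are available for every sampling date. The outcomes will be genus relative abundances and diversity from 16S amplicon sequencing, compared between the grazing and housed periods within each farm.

Both outcomes depend on which cells break open. Mechanical lysis alone, however vigorous, tends to depress Shannon diversity and the shares of Staphylococcus and Streptococcus. Amplicon yield conceals this and will not count as validation.

All pellets will therefore receive lysozyme plus mutanolysin (30 minutes, 37 °C), followed by proteinase K (30 minutes, 55 °C). Heating (10 minutes, 70 °C), bead-beating and column purification will follow.

Beating intensity will be fixed beforehand using a digested whole-cell mock community containing both genera, Corynebacterium and Gram-negatives. We will test 10 seconds at 4 m/s against six 30-second runs at 6.5 m/s and select the setting that departs least from the known proportions, even if it is the gentler one. First-stage PCR will use the fewest cycles that reliably amplify the sparsest samples.

Seasonal contrasts will use genus proportions (p), generalized UniFrac distances and effective Shannon diversity, exp(−Σ p ln p).

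Because evidence varies between laboratories, we will also compare these measures in replicate portions extracted with and without enzymes. Digestion will be dropped only if differences stay within replicate variation.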